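When a genetic switch changes an animal, which cells did it? In flies, activating a supposedly brain-specific driver can increase sleep and then reduce it, as though a need had been satisfied. The later drop probably comes from nerve cord neurons that the driver also labels, and blocking cord expression can remove it.

In mice, OX40-Cre is used to delete genes in T cells, but it also deletes them in epidermis, so disease originating in skin can be blamed on immunity. Transferring marrow into Cre-negative hosts separates the two. Both tools reach more cells than their reputations suggest.

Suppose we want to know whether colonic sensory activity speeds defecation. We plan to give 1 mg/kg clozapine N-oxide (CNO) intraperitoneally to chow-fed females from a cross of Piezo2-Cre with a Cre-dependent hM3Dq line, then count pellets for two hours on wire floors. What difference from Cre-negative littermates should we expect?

Piezo2-Cre is our switch, and its extra territory includes lung afferents. Expect dying mice and no interpretable pellet counts, since this dose, which males tolerate, kills females of the cross. Lung afferents are the likely but unproven explanation, and the sex difference is something no analogy would predict.

Unlike the fly experiment, this one cannot be run first and dissected later. Breathing becomes labored above roughly 0.01 mg/kg, intrathecal dosing also causes dyspnea, and no safe, effective dose is established. Expression must be limited from the start.

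1. Use Piezo2-Cre mice without the hM3Dq allele.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, and inject four sites in the colonic muscle wall.
3. After two months, give 2 mg/kg CNO, watching the first animals closely.
4. Measure colonic sensitivity alongside pellets, with males as positive controls, because females may not become hypersensitive.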